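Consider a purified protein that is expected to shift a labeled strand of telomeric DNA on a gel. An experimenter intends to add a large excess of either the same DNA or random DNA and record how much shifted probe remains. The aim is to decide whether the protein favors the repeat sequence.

Compare affinities for both strands, the duplex and matched scrambled controls before calling the protein nonspecific.

Assuming single-site equilibrium, the bound fraction is P/(Kd + P), where P is free protein and Kd is the dissociation constant. Competitor lowers P, so even a weak competitor can erase the band when abundant enough. The lane also leaves the opposite strand untested.

Instead, titrate protein against trace amounts of each DNA in one buffer, bracket each Kd and fit that equation. Judge preference by apparent Kd ratios, using a lower bound for undetectable binding.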